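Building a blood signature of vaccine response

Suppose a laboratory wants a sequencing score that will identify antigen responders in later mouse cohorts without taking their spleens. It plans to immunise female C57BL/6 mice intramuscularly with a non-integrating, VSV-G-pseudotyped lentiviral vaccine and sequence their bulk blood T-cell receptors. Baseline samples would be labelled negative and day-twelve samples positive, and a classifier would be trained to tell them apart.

Train the score to distinguish vaccinated mice from mice given empty vector, matched in production, dose, route and schedule. Baseline samples make misleading negatives, because priming reduces blood diversity to about a tenth whether or not the vector carries an antigen. A classifier that learns this change can look excellent while calling an empty-vector recipient a responder.

Sample both groups before injection and about twelve days later, prepare libraries from equal amounts of RNA, and downsample to a common depth. Then choose features that separate the groups. The first is the combined frequency of clonotypes above 1%, which should be around four times higher after the vaccine. The others are individual β-chain segment frequencies, particularly J segments whose biases recur only among vaccinated animals. Overall usage clusters and α-chain segments are not dependable substitutes.

Select features within the training animals, and evaluate the score on other mice from both groups. Accept it as an antigen signature only when it separates vaccine from empty vector in those held-out animals.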